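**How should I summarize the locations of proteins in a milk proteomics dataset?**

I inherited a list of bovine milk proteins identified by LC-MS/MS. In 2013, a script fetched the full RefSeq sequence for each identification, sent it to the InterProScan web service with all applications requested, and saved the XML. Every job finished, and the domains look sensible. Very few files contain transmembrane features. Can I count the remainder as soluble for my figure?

**Best answer**

Count them as undetermined for now. Your script used the online service, which around 2013 could silently return no transmembrane predictions for a sequence identical to a UniProt entry. Many bovine RefSeq proteins meet that condition, whatever their accession says. Licensing was the reported reason, and recognized sequences probably received stored matches lacking TMHMM. A successful job with all applications requested therefore proves little.

The simplest fix is to put the original FASTA through TMHMM and SignalP directly and join those results to your existing domains. Alternatively, resubmit with precalculated lookup disabled. If that is unavailable, make one logged conservative change per sequence in a disposable copy, clear of the ends, hydrophobic regions and catalytic motifs. Keep those copies out of your spectral search database.

Nobody can give you a reliable failure rate from the thin evidence available. Test your present pipeline with a known UniProt membrane protein, unchanged and altered, and see whether only the altered one gets helices.

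For the figure, separate signal peptides from anchors, and reserve "predicted soluble" for complete, retested sequences without an anchor.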